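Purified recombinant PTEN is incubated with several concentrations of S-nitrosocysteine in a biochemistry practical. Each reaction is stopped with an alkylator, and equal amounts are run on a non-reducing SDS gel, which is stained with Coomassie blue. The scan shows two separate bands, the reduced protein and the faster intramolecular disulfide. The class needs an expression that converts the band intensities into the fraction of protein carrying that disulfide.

A band's intensity equals the amount of protein in it multiplied by the signal that each unit of that protein produces, provided the measurement is in its linear range.

Let N be the amount of PTEN in the two bands and f the fraction in the disulfide form. Let a and b be the signals per unit of reduced and disulfide protein. The upper band then has intensity U = aN(1 − f), and the lower band has intensity L = bNf.

Dividing the lower band by the sum eliminates N:

L/(L + U) = bf/[bf + a(1 − f)].

This equals f when a and b are equal. If b is much smaller than a, the quotient falls well below f. That can happen on an immunoblot after S-nitrosocysteine, where a monoclonal antibody may recognize oxidized PTEN poorly. One would then follow loss of the reduced band and check that DTT reverses it.

This gel, however, is read with Coomassie blue. Dye binding depends mainly on the amount and amino acid composition of the protein, and both bands contain the same polypeptide. There is no epitope to mask, so a and b are effectively equal and the familiar expression holds:

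f = L/(L + U).

To apply it:

1. Use an evenly destained gel and an unsaturated scan.
2. Integrate each band and subtract the background from a nearby clear area of the same size.
3. Calculate 100 × L/(L + U) for each lane. Small loading differences do not matter, because N has canceled.
4. Plot the result against S-nitrosocysteine concentration, including the reaction without oxidant to show any disulfide present at the start.

The result is the percentage in the faster disulfide form, as the class requires. It does not measure modifications that leave migration unchanged, since those molecules remain in the upper band.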